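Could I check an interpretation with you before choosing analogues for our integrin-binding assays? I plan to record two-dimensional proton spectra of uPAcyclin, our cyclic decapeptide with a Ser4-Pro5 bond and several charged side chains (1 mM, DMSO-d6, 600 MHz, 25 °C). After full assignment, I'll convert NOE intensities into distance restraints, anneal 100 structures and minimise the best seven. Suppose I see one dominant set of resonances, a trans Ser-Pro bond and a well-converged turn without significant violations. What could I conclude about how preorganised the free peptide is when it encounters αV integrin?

You could conclude that the peptide can adopt that turn and probably favours it in DMSO, but not how preorganised it is in binding buffer. Would the ring hold its shape regardless of solvent? With ten residues, I doubt we can assume so. DMSO accepts hydrogen bonds but cannot donate them, and it solvates carboxylates poorly, so it may favour salt bridges and backbone contacts that water would loosen. With several charged side chains, that could change the dominant fold, and the Ser-Pro cis/trans ratio could shift too.

Does the convergence help? Not much, because rapidly exchanging conformers also give one set of resonances, NOEs overweight short distances, and picking seven structures from 100 measures agreement with restraints, not populations.

Before choosing analogues, I'd repeat the spectra in 90% H2O/10% D2O with buffer, as near assay conditions as amide exchange allows. Compare the turn NOEs or ROEs, couplings, amide temperature coefficients and cis fraction. If the turn persists, you have a case for preorganisation, although matching it to the bound shape needs separate evidence.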